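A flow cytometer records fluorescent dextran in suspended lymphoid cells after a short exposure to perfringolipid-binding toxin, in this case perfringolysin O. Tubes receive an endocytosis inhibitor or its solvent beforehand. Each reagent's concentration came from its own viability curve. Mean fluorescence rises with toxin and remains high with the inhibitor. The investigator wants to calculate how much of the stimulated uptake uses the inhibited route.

Each tube's mean combines two populations. Let p be the permeabilized fraction, U the signal per intact cell, and D the signal per permeabilized cell. Then

M = (1 − p)U + pD.

Reading a change in M as a change in U requires the damaged cells' contribution to stay small and constant. Separate viability curves cannot guarantee this, because an inhibitor may sensitize cells to a pore former. If D exceeds U, perhaps through leakage or repair, rising p can cancel falling U. An effective inhibitor then appears useless.

It follows that p must be measured in the combined treatment. Prepare solvent, inhibitor, toxin and combination tubes across a descending toxin series. During the uptake period, determine p as propidium iodide-positive cells divided by all cells, before any viability gating. Retain doses with measurable stimulation, p below roughly 0.05, and no increase from the inhibitor. If none remains, replace the inhibitor.

At retained doses, divide each mean by its time-zero value, then compare combination/inhibitor with toxin/solvent. Verify inhibitor activity and confirm with an unrelated perturbation.

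This model shows how masking could occur. Whether these cells are sensitized at all is unknown until p is measured.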